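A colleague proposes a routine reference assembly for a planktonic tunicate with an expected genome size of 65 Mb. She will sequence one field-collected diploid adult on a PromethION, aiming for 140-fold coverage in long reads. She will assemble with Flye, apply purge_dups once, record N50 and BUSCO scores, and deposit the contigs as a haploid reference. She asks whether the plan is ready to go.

The plan is sufficient if that purge delivers low duplication and adequate contiguity. It needs a fallback, however, because one pass can leave many haplotigs, the second allelic copies of regions already represented. Purging also leaves the surviving contigs unrebuilt, so her N50 could understate what the reads allow.

For tunicate data of this size and depth, successive rounds of read removal and reassembly eventually clear the flagged haplotigs, and the first rounds usually bring greater contiguity. If haplotigs persist, she should proceed as follows.

1. Identify haplotigs with purge_dups, inspecting its depth cutoffs on every round, since discarding reads lowers coverage.
2. Run LAST and last-split to align reads uniquely against the complete assembly. The haplotigs must be present so that their reads can land on them.
3. Withdraw those reads and run Flye from the beginning on the remainder.
4. Return to step 1 until nothing is flagged, storing each assembly.
5. Disqualify rounds with appreciably lower BUSCO completeness. Among the others, choose the best trade-off between contiguity and duplicated BUSCO genes. The final round has no special claim.

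Each round costs a full assembly, and the procedure has yet to be weighed against re-purging followed by contig joining. She should therefore re-purge the first draft and compare it, unjoined, with her chosen round using identical measurements. If the round offers no improvement, she should use the draft.

Higher scores would not reveal why contigs grew. Removing a haplotype might simplify the assembly graph, or real repeats might have been flagged and lost, which BUSCO can miss. She should map the unfiltered reads and look for joins that no read spans and new regions at twice the normal diploid depth. These suggest misjoins or collapsed copies, and call for restoring the affected reads or choosing an earlier round. Small losses can escape this check, but if it is clean she should deposit the assembly.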